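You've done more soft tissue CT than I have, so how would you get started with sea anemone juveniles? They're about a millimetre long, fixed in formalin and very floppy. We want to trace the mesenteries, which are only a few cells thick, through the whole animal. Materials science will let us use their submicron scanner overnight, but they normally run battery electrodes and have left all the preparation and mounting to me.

I'd stain with phosphotungstic acid (PTA) and scan in liquid. PTA binds collagen well, so it should pick out the mesoglea in each mesentery.

1. Rinse out the formalin and step through 30%, 50% and 70% ethanol, about 30 minutes each. Transfer with a wide-bore pipette to avoid crushing them.

2. Stain several in 0.5% PTA in 70% ethanol for one to three days, then rinse in 70% ethanol.

3. Let one settle upright into a heat-sealed pipette tip of 70% ethanol until the taper just holds it. Remove bubbles and seal the top. Wrap the tip in a few snug layers of reflective Mylar, since radiant heat from the source can deform and blur thin tissue. Check clearance through a full rotation and leave it in the scanner for an hour. How much wrapping helps is uncertain, so if time allows, scan a spare wrapped, then unwrapped.

4. Ask for 40 to 60 kV, minimal filtration, 0.7 to 1 µm voxels and 2,000 to 3,000 projections, with exposures filling the night. Check that the whole animal fits the field.

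5. Run a short preview first. A faint centre needs longer staining, while doubled edges usually mean movement.

If they won't stay still, rehydrate and mount in 1% low-melting agarose or just-melted cocoa butter, which sets to give gentle support and a smooth background. If mesenteries remain indistinct, ask an EM facility for osmium staining and resin embedding, which also allows sectioning afterwards.

Pick your most extended animals, and relax future batches in magnesium chloride before fixing, because contraction packs the mesenteries together. Tracing is easiest from transverse slices at the pharynx, working towards the foot.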